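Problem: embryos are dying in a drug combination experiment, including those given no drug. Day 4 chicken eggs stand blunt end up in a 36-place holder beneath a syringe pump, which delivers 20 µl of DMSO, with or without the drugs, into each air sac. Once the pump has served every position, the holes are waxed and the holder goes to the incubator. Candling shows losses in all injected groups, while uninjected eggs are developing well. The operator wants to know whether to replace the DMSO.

Check first how long each egg stands after its dose. In this holder, the first egg waits through 35 more injections, and even a few minutes upright reportedly increases mortality. The early embryo floats on top of the yolk, just under the air sac, where it probably meets concentrated solvent. Laying the egg down moves it away. Fresh DMSO would leave that exposure unchanged, and unequal waits could still pass for drug effects.

Use the pump on one egg at a time:

1. Incubate eggs on their sides at 37.5°C and 60% humidity, and put a horizontal rack beside the pump.
2. Candle, mark the air sacs and randomise live eggs, interleaving the combinations.
3. Prepare labels, molten paraffin and solutions. For each drug, concentration (µg/µl) equals dose (µg/g) times egg mass (g), divided by injection volume (µl).
4. Disinfect one blunt end and drill over the air sac.
5. Dispense 20 µl onto the inner shell membrane, setting the needle so that it cannot pierce it.
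6. **Seal that egg and lay it down within seconds, before logging it or loading another.**
7. Return eggs horizontally to random incubator positions, with no upright soaking period, and turn them every six hours.

The warning comes from laboratory experience, so its size and mechanism are unconfirmed. Check the revised routine by candling a pilot of vehicle-injected and uninjected eggs. Losses of up to about one in ten by day 18 are a reasonable expectation. If vehicle losses are far higher, recheck time upright and membrane damage, then try a smaller volume.

Finally, surviving embryos may not have absorbed the drugs. Measure plasma or tissue concentrations in a few at each dose before calling a combination inactive.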